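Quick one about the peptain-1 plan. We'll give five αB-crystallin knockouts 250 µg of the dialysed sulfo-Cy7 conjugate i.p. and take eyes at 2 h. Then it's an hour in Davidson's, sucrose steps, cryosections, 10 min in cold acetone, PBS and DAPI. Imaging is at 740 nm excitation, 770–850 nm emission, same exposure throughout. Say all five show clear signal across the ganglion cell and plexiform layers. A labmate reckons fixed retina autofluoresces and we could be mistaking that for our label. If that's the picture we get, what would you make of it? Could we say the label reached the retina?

Let's put your labmate's concern on a wavelength axis. Fixed retina does autofluoresce, but aldehyde products, flavins and lipofuscin are mainly excited by ultraviolet and visible light. At 740 nm excitation, with collection beyond 770 nm, very little of that remains. The main natural source out there is melanin, which sits in the pigment epithelium and choroid. To fool us, background would have to be bright in the unpigmented ganglion cell and plexiform layers, so both the spectrum and the location argue against it. An uninjected eye processed alongside would document the baseline, and I'd expect its inner retina to be nearly dark.

Next, we haven't perfused, so could we be seeing label in blood? The retinal capillary beds do run through these layers, but trapped blood would give us dots and short branching segments. Clear signal spread through the tissue between vessels would be hard to explain that way, and we can check the distinction in the same images.

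Then we should ask what the dye is attached to. Dialysis should have removed most free sulfo-Cy7, and the fixation and washes would tend to remove a small, water-soluble dye while retaining crosslinked peptide. That favours peptide-linked label, although fluorescence cannot distinguish intact peptain-1 from a labelled fragment. Losses during processing would mostly weaken the signal, so they wouldn't explain a consistent positive.

If we get that picture in all five mice, then yes, we can say that the label reached the retina within 2 h of intraperitoneal injection in these knockouts. Autofluorescence is an unlikely explanation. We'd describe it as Cy7 signal in the inner retina after dosing with labelled peptain-1, and we'd need a separation method or mass spectrometry only if we wanted to claim that the peptide arrived intact.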